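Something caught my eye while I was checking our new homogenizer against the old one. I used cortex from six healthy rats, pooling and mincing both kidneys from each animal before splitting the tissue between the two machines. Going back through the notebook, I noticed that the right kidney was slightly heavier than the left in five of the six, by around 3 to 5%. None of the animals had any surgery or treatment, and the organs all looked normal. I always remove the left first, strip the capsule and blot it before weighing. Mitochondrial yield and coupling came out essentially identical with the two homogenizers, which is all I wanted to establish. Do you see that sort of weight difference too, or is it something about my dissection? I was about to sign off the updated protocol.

A slightly heavier right kidney is a common finding in healthy rats, and 3 to 5% is well within ordinary asymmetry. It doesn't suggest anything wrong with your dissection. Five out of six is also unremarkable in such a small group, since a split at least that uneven would occur about one time in five by chance alone.

Always taking the left first could contribute a little through differences in retained blood, but it can't affect your comparison. You pooled and minced both kidneys before splitting the tissue, so both homogenizers received the same material.

Yield and coupling matched, which is what you set out to establish, so go ahead and sign off the protocol.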